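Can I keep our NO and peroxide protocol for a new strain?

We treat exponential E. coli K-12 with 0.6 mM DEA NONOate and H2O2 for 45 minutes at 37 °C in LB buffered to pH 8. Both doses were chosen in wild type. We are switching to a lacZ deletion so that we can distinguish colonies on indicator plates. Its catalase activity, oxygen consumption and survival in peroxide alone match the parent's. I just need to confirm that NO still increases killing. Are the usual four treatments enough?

Yes, keep your doses and run the four treatments.

Carrying over a donor dose becomes risky when the new strain lacks the target that made that dose best. High NO works well in wild type mainly by inhibiting catalase. Without catalase, its protective effect can cancel the sensitization that comes from blocking respiration, so a lower dose is needed. Your strain has normal catalase activity, which means the reason for using 0.6 mM still holds.

1. Grow at least three independent cultures of each strain to your usual exponential density in the buffered LB. The parent serves as the positive control.
2. Sample each culture for a starting count, then split it into untreated, donor-only, peroxide-only and combined tubes.
3. Add 0.6 mM donor and your established H2O2 dose to the appropriate tubes. Give the tubes without donor the same volume of its solvent. Match liquid volumes, closures and shaking, because gas loss changes NO exposure.
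4. Incubate for 45 minutes at 37 °C.
5. Stop the peroxide exposure with catalase, dilute promptly, and plate enough dilutions to obtain countable colonies.
6. Calculate each surviving fraction, S, relative to the matching untreated tube. Compare with the starting count as well, to distinguish actual killing from arrested growth.
7. For each culture, calculate I = log10[S(both)/(S(donor) × S(H2O2))]. Report the mean and a confidence interval for each strain. Treat empty plates as a detection limit, since zero cannot go into the logarithm.

A clearly negative I, with combined-treatment counts below the starting count, confirms that NO still enhances killing. If the parent also fails to respond, check the donor stock, peroxide stock and medium pH before interpreting anything. If both strains are sensitized, you have your answer and can adopt the new strain without a fresh titration.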